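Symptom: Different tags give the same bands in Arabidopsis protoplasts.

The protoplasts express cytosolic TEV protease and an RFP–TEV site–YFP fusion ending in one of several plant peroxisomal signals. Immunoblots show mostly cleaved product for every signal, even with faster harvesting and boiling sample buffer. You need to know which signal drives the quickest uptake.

Protease probably enters peroxisomes attached to its substrate and continues cleaving, so matching bands can conceal different uptake rates. This cause is inferred, so check by imaging RFP, which stays wherever it was released. At matched protease levels, identify peroxisomes by YFP and calculate B, the background-subtracted ratio of mean peroxisomal to cytosolic RFP brightness. Estimate v, the peroxisomes' share of combined peroxisomal and cytosolic volume, leaving out the vacuole and chloroplasts. The imported fraction is approximately Bv/(Bv + 1 − v), and the quickest signal gives the largest value.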